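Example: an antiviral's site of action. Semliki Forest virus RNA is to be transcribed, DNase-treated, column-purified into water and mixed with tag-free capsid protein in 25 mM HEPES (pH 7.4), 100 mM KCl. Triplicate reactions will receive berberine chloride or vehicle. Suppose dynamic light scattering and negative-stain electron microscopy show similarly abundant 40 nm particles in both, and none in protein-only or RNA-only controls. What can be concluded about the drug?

If I concluded that berberine spares core assembly and later proved wrong, where would the mistake have entered? I would first look at the RNA, since elution in water leaves it expanded and short of stabilising counterions. That would matter if it persisted and prevented packaging. However, secondary structure reforms rapidly in 100 mM KCl, and the basic capsid protein itself condenses RNA. The vehicle reactions also contain 40 nm particles, the expected core size, which require both components. Failed packaging therefore does not fit the result.

Next I would consider what the controls cannot show, which is whether similar-looking particles are functionally equivalent. Alphavirus capsid assembles readily around many nucleic acids, so this assay could miss an effect on selective genome packaging or later core function. That limits the claim, but a substantial block of assembly itself should still give fewer or malformed particles. The drug does need to be present when RNA and protein meet, because assembly is fast and later addition would test only the stability of finished cores.

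With berberine present from mixing, I would conclude that it does not detectably prevent capsid protein and RNA from forming core-like particles at the tested concentration in this buffer. That argues against a direct, gross block of nucleocapsid assembly as its antiviral mechanism. It leaves open subtler core defects and effects in cells on host factors, envelope proteins or budding, without identifying any of them as the target.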